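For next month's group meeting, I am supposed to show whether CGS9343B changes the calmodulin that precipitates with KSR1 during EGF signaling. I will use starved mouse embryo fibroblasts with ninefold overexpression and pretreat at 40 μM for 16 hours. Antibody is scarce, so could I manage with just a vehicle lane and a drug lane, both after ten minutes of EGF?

Those two lanes would have me announce that the drug increases binding. In fact, EGF quickly removes nearly all the calmodulin, and the drug prevents that loss while leaving resting binding unchanged. I can only see this with an unstimulated partner for each lane.

I will keep 1 mM calcium in lysis and washes, divide calmodulin by precipitated KSR1, and set resting vehicle to 1. Each stimulated value minus its own baseline should give about −1 for vehicle and 0 for drug. I am budgeting antibody for all four conditions.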